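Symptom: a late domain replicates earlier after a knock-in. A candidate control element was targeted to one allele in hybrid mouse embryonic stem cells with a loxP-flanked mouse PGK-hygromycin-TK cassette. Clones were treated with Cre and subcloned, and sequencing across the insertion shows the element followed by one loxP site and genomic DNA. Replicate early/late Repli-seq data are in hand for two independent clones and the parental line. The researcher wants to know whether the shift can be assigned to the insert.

Repli-seq data arise when cells are pulsed with BrdU and sorted into early and late S phase, after which the labelled DNA is sequenced. An allele that replicates earlier contributes relatively more reads to the early fraction, and strain variants reveal which homolog each informative read came from. The profile reflects the locus as it stood during labelling.

A marker can mislead when it is still present at that moment. Mouse PGK can advance a late domain, probably by driving transcription, which is why human PGK with a short, terminated transcript is the default for retained cassettes. Here, sequencing shows only the element and a single loxP site. Cre removed the promoter before the measurement, so there is no reason to rebuild the donor. Analyse the data in the ordinary way.

1. Assign reads to alleles using strain variants, and normalise the early and late libraries for depth.

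2. Count reads in 50-kb bins, and drop bins with too few informative reads.

3. Compute T = log2(early/late) for each allele in every replicate, applying the same scaling procedure throughout.

4. Within each clone, calculate T(edited allele) − T(homolog).

5. Subtract the same allelic difference in parental cells, because the homologs may have differed before editing. A positive result is an advance.

6. Test individual bins against replicate variation, allowing for multiple comparisons, and also average across the domain.

7. Check that the independent clones agree and that the shift lies around the insertion.

If both clones show an advance beyond replicate variation, report that the insert makes this domain replicate earlier, and give the size and extent of the change. Mention the remaining loxP site in the methods. The conclusion applies to this locus in these cells, and it leaves open how the element acts.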